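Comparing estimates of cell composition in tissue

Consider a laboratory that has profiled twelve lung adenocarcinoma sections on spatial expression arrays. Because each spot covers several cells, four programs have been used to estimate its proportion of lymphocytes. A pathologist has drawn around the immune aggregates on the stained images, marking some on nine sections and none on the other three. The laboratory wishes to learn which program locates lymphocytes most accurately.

An outline records what someone noticed, and even large, dense aggregates can go unrecorded. If all remaining tissue is labeled negative, a program loses credit for detecting them. With half the positive spots marked, a flawless detector would have an average precision near 0.5. The labels must therefore be audited before the programs are ranked.

First, regard unmarked spots as unverified on all twelve sections, including the three blank ones.

Second, display the expression-only estimates next to image-only evidence, such as a lymphocyte classifier's output averaged over each spot by pixel overlap. Unmarked areas where both are high are suspect.

Third, choose unmarked candidates with estimates above Q3 + 1.5 × (Q3 − Q1), where Q1 and Q3 are that program's lower and upper quartiles on that section. Combine all four programs' candidates so that none is favored.

Fourth, add equally many random other spots, along with annotated positives. These controls show how ordinary and infiltrated tissue are graded. About a hundred crops is a reasonable start for a large omission.

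Fifth, and most importantly, ask a second pathologist to rate shuffled, spot-sized crops as low, middle or high infiltration, blind to group and predictions. Settle in advance which grade counts as positive.

Sixth, code the grades 1 to 3 and apply a one-sided rank-sum test of candidates against random spots. Higher grades resembling the annotated positives indicate omissions, although a nonsignificant difference from those positives does not establish equivalence. Grades resembling random tissue suggest false detections, perhaps from diffusing transcripts.

Finally, score with original labels, with individually reviewed spots corrected, and with disputed spots removed. A ranking that changes is unresolved. Predictions alone never justify relabeling.

Evidence for this procedure is limited, and general omission rates are unknown. It cannot target infiltrates that every program misses, and a program that uses the image may share the reviewer's errors. An independent marker stain is the better confirmation.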